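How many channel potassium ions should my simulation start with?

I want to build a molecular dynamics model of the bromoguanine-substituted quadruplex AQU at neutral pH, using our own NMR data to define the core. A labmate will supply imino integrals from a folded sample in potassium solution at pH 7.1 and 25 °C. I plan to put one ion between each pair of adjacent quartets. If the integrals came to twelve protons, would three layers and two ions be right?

Hoogsteen imino signals come from the hydrogen-bonded H1 protons of guanines, four to a quartet, but an integral includes only those protons whose lines are observable. In AQU near neutral pH, the four from the cytosine-capped outer quartet are not. The quartet is still there, so your model would lack both a layer and an ion site.

Before building anything, ask your labmate to titrate that same folded sample gradually to pH 4, with spectra at 25 °C and no further annealing. The aromatic peaks should show the original fold at its original share. If a new set appears, suspect refolding and keep that count out of your neutral model. Have the added iminos traced to a quartet, for example by H1–H8 NOEs with residue-specific labels, so that loop or tail protons aren't included.

Then calculate the number of layers as A/(4a), using AQU's total Hoogsteen imino area at full intensity for A and its single-proton area for a. Areas are needed because the restored peaks overlap. With sixteen quartet protons confirmed in the unchanged fold, build four layers and place three potassium ions between them.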